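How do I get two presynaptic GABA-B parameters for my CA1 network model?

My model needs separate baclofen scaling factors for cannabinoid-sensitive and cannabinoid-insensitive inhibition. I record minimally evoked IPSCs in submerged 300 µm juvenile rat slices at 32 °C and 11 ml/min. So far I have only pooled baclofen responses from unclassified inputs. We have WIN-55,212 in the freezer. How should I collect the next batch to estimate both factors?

Most people would first try baclofen followed by a long, final WIN application, since ten minutes of WIN washes out poorly and antagonist reversal leaves receptors occupied. But then you learn each input's class only at the end, and a cell lost early contributes to neither parameter.

Sorting needs only a partial dip, which can reverse on your rig. Stimulate every 10 seconds for a 5-minute baseline, then **give 1 µM WIN for just 2 minutes and wash for about 5 minutes without antagonist**. Keep your flow and temperature. Average the dip, including failures, and compare it with equally long baseline windows. Expect sensitive inputs to lose roughly 40%, with wide scatter.

Proceed only when amplitude is stably back in its baseline range. Otherwise, wash longer or discard. Apply 10 µM baclofen for 5 minutes, divide the mean from minutes 3-5 by the recovered mean, and average those ratios within each class. Check reversal with 5 µM CGP55845.

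Evidence for WIN recovery is limited, so check your factors against some baclofen-first recordings.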